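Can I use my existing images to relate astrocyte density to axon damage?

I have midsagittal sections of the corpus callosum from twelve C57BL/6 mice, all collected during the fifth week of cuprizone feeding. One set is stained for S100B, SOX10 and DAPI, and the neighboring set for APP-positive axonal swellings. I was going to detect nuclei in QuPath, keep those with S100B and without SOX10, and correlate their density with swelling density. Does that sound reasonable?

Yes, those images will do. The time to worry about S100B is when you sample the lateral corpus callosum, because something like one astrocyte in three may go unstained there and GFAP is usually preferable during demyelination. Midsagittal sections put you at the midline, and all your animals were demyelinating. Under those conditions, very few GFAP-positive cells lack S100B, so you can take advantage of its easy scoring.

Outline the same rostrocaudal portion of the callosum in both sets, since cuprizone damage varies along the tract. Run detection on DAPI, classify by nuclear S100B, and drop the SOX10-positive cells to remove oligodendroglia. Have someone who has not seen the APP results count several fields by eye, including crowded ones where nuclei may merge.

Convert both counts to densities and average within each animal, giving twelve pairs of values. Inspect the scatterplot and report the correlation with its confidence interval, which will be fairly wide with twelve mice. In the legend, call the cells midline S100B-positive, SOX10-negative astrocytes.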